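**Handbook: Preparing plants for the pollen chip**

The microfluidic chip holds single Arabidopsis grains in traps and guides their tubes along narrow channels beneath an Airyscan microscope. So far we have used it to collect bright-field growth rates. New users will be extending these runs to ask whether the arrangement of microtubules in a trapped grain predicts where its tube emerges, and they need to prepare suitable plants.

1. Use LAT52::mEGFP-MBD, the N-terminally tagged MAP4 microtubule-binding domain, because it labels grains and tubes. Sharper optics are unlikely to rescue EB1 fusions or tagged tubulins, which fail in grains. Even native-promoter tubulins in their own mutants stay diffuse.
2. Select a homozygous line of moderate brightness, because excess MBD can bundle microtubules.
3. Verify normal germination, growth and fertility off the chip, to separate reporter effects from confinement.
4. Check grains and tubes against anti-β-tubulin staining of wild type, because findings elsewhere are mixed and healthy growth does not prove normal arrays.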